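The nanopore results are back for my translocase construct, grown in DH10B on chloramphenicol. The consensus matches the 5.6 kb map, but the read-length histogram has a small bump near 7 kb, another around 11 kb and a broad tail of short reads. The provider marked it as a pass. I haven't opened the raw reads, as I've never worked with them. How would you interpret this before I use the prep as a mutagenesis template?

The bump near 7 kb is the one I'd check before using this prep. It suggests that a minority of molecules have gained about 1.4 kb, most likely an insertion sequence. DH10B is prone to these, and a burdensome translocase gives disrupted copies an advantage. Alternatively, if your cat gene comes from Tn9, as in pSU vectors, chloramphenicol can select for IS10 (1.3 kb) just upstream of cat, where it probably boosts resistance. The consensus reports only the majority, so it can still pass. The 11 kb bump is almost certainly a harmless dimer, and the short tail is usually sheared plasmid or host DNA.

You needn't handle the raw reads yourself. Ask the provider to assemble those between 6.5 and 7.5 kb separately, then BLAST any extra segment and note where it sits. A transposase gene within your plasmid confirms an insertion, whereas wholly unrelated reads suggest a contaminating plasmid. A single-cutter digest is a quick cross-check, because dimers collapse to 5.6 kb, although a faint 7 kb band could be missed.

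Either way, I'd retransform about 1 ng and grow at 30 °C with expression repressed. If the insertion is upstream of cat, use about 10 µg/ml chloramphenicol in plates and broth, for your mutants too, checking that it stops untransformed cells. Prep three or four colonies, including small ones, without subculturing, and use one whose histogram lacks the bump. If it returns, try an IS-free host such as MDS42.

If you're rushed, this prep will probably work, but sequence several finished mutants in full, since copies with an insertion may be overrepresented.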